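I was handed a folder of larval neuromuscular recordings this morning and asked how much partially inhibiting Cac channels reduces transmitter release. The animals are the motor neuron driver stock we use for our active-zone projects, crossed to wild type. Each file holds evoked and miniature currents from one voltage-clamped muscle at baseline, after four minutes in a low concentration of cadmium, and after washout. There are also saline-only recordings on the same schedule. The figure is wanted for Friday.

My first question is whether anything besides the intended target has had a chance to disappear. With a hairpin expressed throughout development, it could have. Rbp RNAi can cut unc-13 mRNA by around half, take the protein down nearly as far as unc-13 RNAi does, and lower cac and Rim. A cac hairpin can lower Rbp. For animals like those, confirming the target and its predicted off-targets would be inadequate. I would measure partner transcripts in sorted neurons and check any decreases by staining.

These larvae carry a driver but no hairpin, and the block lasts four minutes. That is too brief for changes in gene expression to remodel the active zone. Each junction also supplies its own baseline. I have no reason to order partner primers, and the ordinary paired analysis will do.

1. I will check holding current and clamp quality, applying the same exclusion rules to treated and saline files.

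2. I will average evoked and miniature amplitudes over equivalent stable windows at baseline, during treatment and after washout.

3. I will estimate quantal content in each window by dividing mean evoked amplitude by mean miniature amplitude.

4. I will calculate fractional inhibition as 1 − (treated quantal content / baseline quantal content). Where a larva contributed several muscles, I will average them so that the animal is the replicate.

5. I will run the same calculation on the saline files to estimate rundown, then report the difference between groups with a confidence interval.

6. I will inspect miniature amplitude for signs of a postsynaptic effect and check how far release recovers on washout.

Friday's figure will show connected points for each animal. If release falls beyond rundown while miniature size holds steady, I will attribute the reduction to acutely reduced presynaptic calcium entry.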